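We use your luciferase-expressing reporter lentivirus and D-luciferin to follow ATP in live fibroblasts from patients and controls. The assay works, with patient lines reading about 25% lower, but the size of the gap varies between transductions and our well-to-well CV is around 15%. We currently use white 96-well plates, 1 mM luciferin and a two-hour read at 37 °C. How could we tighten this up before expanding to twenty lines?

Variable luciferase expression is the likeliest culprit, so I'd normalise to a fluorescent protein encoded on the same transcript. Make stable pools at matched low MOI (around 0.3), with three independent transductions per line. With your existing vector, normalise instead to luciferase activity after lysis, using saturating ATP and luciferin.

To reduce the CV, match passage and confluence, let freshly seeded plates settle for 20 minutes at room temperature, and fill edge wells with PBS. Add luciferin from one prewarmed, HEPES-buffered master mix, then average a fixed 15 to 20 minute window where the signal is steadiest.

Distribute six wells per line across the plate, always including a reference control line. Before expanding, confirm the gap in a few lines with a lysate ATP assay normalised to cell number. Include untransduced cells and check that the patient/control ratio holds there too. Luciferase probably consumes too little ATP to matter, but carrying the reporter could affect patient and control lines differently.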